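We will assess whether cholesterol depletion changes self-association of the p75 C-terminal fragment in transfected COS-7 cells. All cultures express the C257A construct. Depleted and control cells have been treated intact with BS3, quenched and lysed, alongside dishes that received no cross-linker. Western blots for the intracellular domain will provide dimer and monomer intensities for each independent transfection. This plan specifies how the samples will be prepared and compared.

Samples will be heated in standard buffer containing 5% β-mercaptoethanol. Lowering this to 1% is useful when the Cys257 disulfide must survive, because omitting reductant altogether can smear the fragment and hide monomer. Our construct lacks that cysteine, and its captured dimers are held by BS3 links, which reduction does not break. There is consequently no disulfide-linked dimer to protect. We will divide cross-linked dimer signal by monomer signal and compare identically processed depleted and control cultures, using the dishes without BS3 to establish background.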